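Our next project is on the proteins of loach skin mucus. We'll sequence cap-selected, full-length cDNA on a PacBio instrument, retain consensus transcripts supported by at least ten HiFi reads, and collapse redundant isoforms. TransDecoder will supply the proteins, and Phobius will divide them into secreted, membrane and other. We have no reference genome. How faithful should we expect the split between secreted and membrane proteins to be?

Long reads make most people fear frameshifts, but a consensus of ten HiFi reads should leave very few. The weaker link is that an accurate sequence still has to be given a starting point, and your categories depend on distance from it. Whenever two similar things are told apart partly by location, moving the reference point can turn one into the other.

Signal peptides and membrane helices are such a pair, since both have a hydrophobic stretch. Your transcripts will carry their 5′ untranslated regions, and TransDecoder can extend a protein into that sequence. Phobius may then call the recessed signal peptide a transmembrane helix. I would suspect a secreted class that is too small, with some mucus proteins appearing to be anchored in the skin cells. The effect is known from invertebrate transcriptomes, and I can't give you a size for long reads from a fish.

To find out, correct the starts before making the split. Include the 5′-partial ORFs, and collect every protein that lacks a signal peptide but has a helix opening within about 70 residues. That distance is only a first guess. Walk upstream from the helix to the first methionine you meet, make it residue one, and give the shortened protein to Phobius again. Only a new signal peptide justifies keeping the change.

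True anchors can also resemble signal peptides once trimmed, so check that fish homologs start nearby and that the deleted stretch isn't conserved. Then move the supported rescues with no remaining helix into the secreted class, marked as corrected.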